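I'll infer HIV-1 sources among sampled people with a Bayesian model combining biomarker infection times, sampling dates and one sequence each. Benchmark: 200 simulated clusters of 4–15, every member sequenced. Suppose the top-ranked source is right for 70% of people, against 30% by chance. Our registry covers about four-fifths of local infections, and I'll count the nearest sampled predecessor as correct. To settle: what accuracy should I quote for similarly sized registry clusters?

Let's draw A infecting B infecting C, rub out B, and follow the virus. It leaves A through a narrow bottleneck, replicates in B for months or years, passes another bottleneck, and keeps changing in C until blood is drawn. It accumulates mutations whether or not we sample its host, and the sequence we finally read still descends from A's population. Since we count A as correct, the ancestry we need has survived.

Could losing B still mislead the model? The extra bottleneck and longer interval fit a direct transmission somewhat less well. However, A was still infected before C, and the wider gap makes that order easier for the biomarkers to resolve. We've also removed B as a competing candidate. The harder case is when B infected both C and D. Their viruses are then close relatives, and we may name C as D's source when the scored answer is A.

Now we can size that. With four-fifths coverage and roughly random gaps, about one person in five has a missing direct source. If accuracy for those people fell from 70% to 50%, we'd get 66% overall. Even if it fell to chance, we'd get 62%. A much larger loss would need errors to spread widely into intact links, but those pairs keep their own sequences and infection times, so the disturbance should be mostly local. The earliest member may have no sampled predecessor, and we should handle that person just as we handle the benchmark's index case.

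We can therefore expect the benchmark to carry over with only a small loss. I'd quote roughly 65 to 70% for identifying the nearest sampled predecessor, labelled as a simulation-based estimate, alongside the measured 70% against 30% chance under complete sampling. Masking a fifth of the people in the simulations and rerunning would sharpen that figure.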